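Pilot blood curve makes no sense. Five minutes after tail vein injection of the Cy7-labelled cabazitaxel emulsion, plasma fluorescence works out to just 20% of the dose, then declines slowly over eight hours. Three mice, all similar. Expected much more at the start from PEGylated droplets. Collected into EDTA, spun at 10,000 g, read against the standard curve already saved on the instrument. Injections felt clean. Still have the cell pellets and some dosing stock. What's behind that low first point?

My best bet is the saved standard curve. Cy7 brightness depends strongly on its surroundings, so a different solvent, dye lot or gain could make every point read low. Three similar mice argue against missed injections.

Spike dosing stock into fresh EDTA blood at the expected starting concentration and process it as before. Compare it with stock spiked into blank plasma without spinning, allowing for haematocrit.

- If the spiked plasma reads low, it's calibration. Make standards from dosing stock in plasma, and check that dilutions read proportionally.
- If only the spiked blood reads low, you're losing droplets during processing. At 10,000 g, oil droplets can cream and escape your pipette. Use 1,000 to 2,000 g for ten minutes, then remove and mix all the plasma.
- If gentle spinning doesn't restore recovery, suspect binding to blood cells. Extract your saved pellets with isopropanol alongside spiked blank pellets. If they hold substantial dye, assay extracted whole blood in future.
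- If both spikes recover fully, rapid liver and spleen uptake may be real, even with PEG. Add a one-minute sample and image the organs at five to ten minutes.

Before any of that, check that the calculation uses total plasma volume, about 1 to 1.2 mL for a 25 g mouse, and includes every dilution.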